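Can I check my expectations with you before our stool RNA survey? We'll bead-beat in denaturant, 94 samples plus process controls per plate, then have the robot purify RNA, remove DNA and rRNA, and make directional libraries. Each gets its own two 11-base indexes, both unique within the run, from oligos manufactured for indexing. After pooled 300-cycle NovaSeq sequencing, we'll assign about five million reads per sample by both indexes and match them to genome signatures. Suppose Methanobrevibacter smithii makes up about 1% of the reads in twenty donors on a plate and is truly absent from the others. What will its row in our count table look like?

On the face of it, 1% of five million is 50,000, so you should have twenty entries around that size and zeros for the other 74 donors. If your classifier counts only reads hitting unique signatures, the positive entries will be proportionally smaller, with the same pattern.

What might spoil that is index hopping, which does occur on the NovaSeq's patterned flow cells. Your carriers contribute about a million M. smithii reads in total, and if roughly 0.1 to 1% swap a given index, that makes thousands of stray reads. With indexes shared between samples, those could put a low count in many negative donors.

But both of your indexes are unique within the run, and you require both for assignment. A single swap gives a pair that belongs to nobody, so the read is discarded. To land in another sample, a read must swap both ends and acquire that sample's exact pair. Treating the swaps as roughly independent gives one to a hundred double swaps, of which only about one in a hundred would form a valid pair on the plate. That is around one read or fewer across the whole row, and even a hundred times more would not blur the groups.

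So your expectation holds. You'll see about 50,000 reads in each of the twenty carriers, and zero or an occasional stray read in everyone else.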